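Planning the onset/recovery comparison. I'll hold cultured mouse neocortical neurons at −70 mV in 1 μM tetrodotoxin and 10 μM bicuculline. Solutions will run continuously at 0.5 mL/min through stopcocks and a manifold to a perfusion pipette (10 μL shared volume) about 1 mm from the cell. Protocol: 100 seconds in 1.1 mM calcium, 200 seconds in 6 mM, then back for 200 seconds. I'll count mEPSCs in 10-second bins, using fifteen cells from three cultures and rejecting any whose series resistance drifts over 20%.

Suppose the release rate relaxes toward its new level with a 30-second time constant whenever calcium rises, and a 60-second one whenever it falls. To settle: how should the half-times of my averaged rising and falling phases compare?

An exponential relaxation reaches halfway at 0.693 times its time constant, giving about 21 seconds for the rise and 42 seconds for the fall. The recording will reproduce these if delivery is fast and each phase lasts long enough.

Slow solution exchange would have to take ten seconds or more to distort the comparison seriously. A flow of 0.5 mL/min is about 8.3 μL per second, so the 10 μL shared volume turns over in 1.2 seconds and is well flushed in roughly three or four. A neuron 1 mm from the outlet sits in the stream and need not wait for the whole bath to exchange. Calcium crosses an unstirred layer of a few tens of micrometres in roughly a second. Delivery therefore adds perhaps two or three seconds in either direction, well under one bin.

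The other concern is whether the phases finish. The 200 seconds in high calcium span 6.7 time constants, so the rise is 99.9% complete and recovery starts from a true plateau. The return spans 3.3 time constants and is about 96% complete. Treating the last bins as the final level would shorten the falling half-time to about 39 seconds, a small error avoided by using the original baseline or fitting the asymptote. Ten-second bins resolve both phases when plotted at their midpoints, and averaging cells with the same time constants preserves those constants even if response sizes differ.

The averaged falling phase should therefore take about twice as long as the rising phase to reach halfway: about 42 seconds against 21, each perhaps a couple of seconds longer when timed from the stopcock switch. The rise should cross halfway in the third bin and the fall in the fifth, and that difference reflects the neurons' own kinetics.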